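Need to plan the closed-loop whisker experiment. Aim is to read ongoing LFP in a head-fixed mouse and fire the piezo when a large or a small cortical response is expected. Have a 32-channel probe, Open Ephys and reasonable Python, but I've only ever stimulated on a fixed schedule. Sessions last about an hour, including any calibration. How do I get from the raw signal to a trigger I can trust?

I'd calibrate a small regression each session, freeze it, and trigger on its extreme predictions. Build it first on your fixed-schedule recordings, replayed through the live code, to check that it predicts held-out responses.

Choose the channel with the largest early negative response, usually in layer 4. That one is generally enough. Low-pass causally and downsample to 1 kHz, avoiding filtfilt, which uses future samples. Predict mean amplitude around the peak with ridge regression, using the last 20 ms of voltage and log power at 1 to 5, 5 to 20 and 20 to 50 Hz over the preceding second. If you swap those bands for a synchronization ratio, the usual 1 to 5 Hz over 1 to 50 Hz misses faster differences between waking states. Start with a numerator of about 1 to 27 Hz, and cross-validate upper limits from 5 to 40 Hz on the calibration trials.

Stream to Python with the ZMQ Interface plugin, update every 10 ms, and have a Teensy launch the piezo waveform. Record its TTL and measure the whole loop delay, aiming below 20 ms. Leave that same gap before the stimulus when training.

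Spend 15 minutes collecting about 300 calibration trials at jittered intervals. Then run for 35 minutes, firing in the top or bottom 20% of predictions, at least 2 seconds apart. Randomly interleave large, small and randomly timed trials, updating thresholds from recent predictions to follow drift.

Withhold the stimulus on a fifth of triggers, because selected LFP states produce deflections by themselves. Trust the trigger if large and small responses still differ after subtracting these sham traces. If your loop is too slow, use band power alone, which changes more slowly.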